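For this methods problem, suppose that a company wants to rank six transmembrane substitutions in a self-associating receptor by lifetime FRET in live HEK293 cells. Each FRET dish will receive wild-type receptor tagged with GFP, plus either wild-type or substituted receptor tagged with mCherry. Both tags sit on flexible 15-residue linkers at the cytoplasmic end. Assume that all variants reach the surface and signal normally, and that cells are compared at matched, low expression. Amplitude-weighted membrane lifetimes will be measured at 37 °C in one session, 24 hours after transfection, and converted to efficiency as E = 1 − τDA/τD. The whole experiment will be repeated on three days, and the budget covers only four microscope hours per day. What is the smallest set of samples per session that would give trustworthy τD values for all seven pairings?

The donor is the same wild-type GFP receptor in all seven pairings, so my starting thought is one donor-only dish. I need more only if a partner changes GFP's lifetime by some route other than transfer to mCherry.

Could self-association do that? Donor-only cells will contain more GFP–GFP pairs, but transfer between identical fluorophores changes polarization while leaving lifetime essentially unchanged. At low expression, I have little reason to expect concentration quenching either.

Could a substitution alter GFP's surroundings? Its lifetime responds to local refractive index and somewhat to pH. However, the substitutions lie within the membrane on the other protein, while GFP hangs in the cytoplasm on a flexible linker. Normal surface delivery and signaling remove the plausible routes to a different compartment or cell state. Seven controls with untagged or dark partners would therefore be measuring the same thing.

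What about mCherry itself? Immature acceptors reduce observed FRET, and any green emission could slightly contaminate the donor channel. Those affect τDA rather than the true τD, and the same tag at matched expression should not reorder the variants. Autofluorescence matters in dim cells, but matched expression makes its contribution similar across dishes.

Finally, I consider drift. Temperature and time after transfection are fixed, and lifetime is largely insensitive to modest changes in excitation intensity. Differences between days are covered by measuring the reference each day.

I would use one dish expressing only wild-type GFP receptor per session, sharing its mean membrane τD across all seven FRET dishes. That makes 1 + 7 = 8 dishes, with 240 ÷ 8 = 30 minutes each, enough for multiple cells per dish. I am confident that this shared reference is sufficient.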